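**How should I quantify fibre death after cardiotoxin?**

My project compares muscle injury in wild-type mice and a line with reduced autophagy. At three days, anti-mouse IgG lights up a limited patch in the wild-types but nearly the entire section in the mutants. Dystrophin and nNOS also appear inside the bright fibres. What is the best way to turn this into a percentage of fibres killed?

**Accepted answer**

A straight tally of bright fibres could greatly exaggerate killing in your mutants alone. IgG entry shows that the membrane opened, and dystrophin and nNOS move inward in both dying fibres and apparent survivors.

Have someone blinded assess whole sections with nuclear and basal lamina stains, plus adjacent H&E. Take the brightness cutoff and expected size from each line's uninjured controls. The crucial distinction is between necrotic positives, which have infiltrating cells around or within them and are often small or misshapen, and leaky positives, which keep normal dimensions, shape and peripheral nuclei without any infiltrate. Your figure per mouse is 100 × necrotic fibres / all fibres. Give leaky, regenerating and uncertain fibres separately. Include lesion size and necrotic density there too, as mutants may also have more necrosis.

Support for survival is indirect and from one mutant line, so inspect the same territory around day 6. Survivors should be full-sized and peripherally nucleated, with dystrophin back at the membrane. Replacements will be small, centrally nucleated and positive for embryonic myosin. Losing IgG fits either outcome.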